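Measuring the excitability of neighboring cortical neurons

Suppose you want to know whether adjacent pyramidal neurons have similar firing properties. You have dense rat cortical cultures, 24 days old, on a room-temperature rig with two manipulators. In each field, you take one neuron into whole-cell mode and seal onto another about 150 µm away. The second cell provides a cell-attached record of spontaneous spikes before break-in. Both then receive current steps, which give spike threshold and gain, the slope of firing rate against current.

A stable seal seems to invite recording, but making it stimulates the culture. Pipette outflow and membrane indentation open mechanosensitive channels, producing a calcium plateau that spreads, apparently through gap junctions, for hundreds of micrometers. Expect roughly a third of neighbors to respond, with wide variation between fields. For a few minutes, responders have a threshold about 2 mV lower and fire about a quarter more to injected current.

Bath solution in the pipette does not prevent this, and neither TTX nor synaptic blockers stop the spread. Input resistance and capacitance stay constant, so they cannot show recovery. Your main protection is time.

1. Let the first cell recover for 10 minutes, then measure its baseline threshold and firing-versus-current curve before lowering the second pipette.
2. Approach with the lowest pressure that keeps the tip clean. Even zero pressure can evoke weak plateaus.
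3. Record the first cell's voltage throughout. A depolarization lasting tens of seconds marks a likely responder, with or without spikes. Its delay is roughly distance divided by 50 µm/s, here 3 seconds.
4. Release pressure, seal and note the time. Restart the clock after any further approach, including failures.
5. **Wait 10 minutes, and never less than 5, before collecting data from either cell.** This includes cell-attached spikes. Keep the delay equal across conditions, and never use it as baseline.
6. Log spontaneous activity, then break in and run the steps.

The evidence is limited to dense, mature rat cortical cultures at room temperature, and recovery is only roughly timed. Waiting is a precaution for the sealed cell's own firing. To check your delay, repeat the steps in pilot pairs about 2, 5 and 10 minutes after sealing. Compare each cell with its baseline, keeping responders separate because pooling dilutes the effect. Bin cell-attached spikes by minute, and choose a delay after which threshold and gain have returned and the rate is steady.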